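To list the proteins in a basement membrane, the thin sheet supporting a tissue, you dissolve it with collagenase and trypsin for mass spectrometry. You might expect little collagen IV after that. Yet it ranks near the top, probably because its resistant ends give strong peptide signals. A molecule can be largely demolished and still be easy to detect.

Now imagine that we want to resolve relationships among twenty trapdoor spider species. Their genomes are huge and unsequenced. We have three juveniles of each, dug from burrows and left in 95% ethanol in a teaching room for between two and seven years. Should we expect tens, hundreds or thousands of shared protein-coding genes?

We are again predicting a readout from the damage preceding it, and such predictions run low when fragments suffice. For collagenase, read years of warmth, and for collagen's ends, read overlapping pieces of RNA. If you voted for tens, you might spend seasons digging up replacements unnecessarily.

The analogy can't give the number, but spiders preserved like this can provide a few thousand shared single-copy genes, with roughly 90% of the BUSCO checklist recovered. Dehydration probably explains it. Some specimens may fail, so begin with a few, including the oldest, and keep vouchers. Blot them, grind them whole over liquid nitrogen, and extract with 900 µl TRIzol and 8 µl glycogen. Sequence amplified cDNA before anyone orders baits or picks up a spade.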